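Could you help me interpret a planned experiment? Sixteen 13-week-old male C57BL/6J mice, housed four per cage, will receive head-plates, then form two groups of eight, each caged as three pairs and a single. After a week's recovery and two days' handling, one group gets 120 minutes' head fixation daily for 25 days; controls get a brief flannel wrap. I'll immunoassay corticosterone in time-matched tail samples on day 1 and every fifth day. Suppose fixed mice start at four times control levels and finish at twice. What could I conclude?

My first thought concerns the mice housed alone, since isolation can shift corticosterone. But both groups have the same arrangement, so a general housing effect falls on both. Isolation could amplify the response to fixation specifically, yet for one mouse in eight to double the group mean while the rest sat at control levels, it would need about nine times the control concentration. That is far beyond what I'd expect from single housing, and it would be obvious in the individual values. I do notice that three pairs and a single make seven, so the eighth mouse needs a place in the plan, arranged alike in both groups.

Next I wonder about the denominator. A ratio can fall from four to two because controls rise, but they would have to double to explain it all. A brief wrap and a small bleed every five days are unlikely to do that, and time matching takes care of the daily rhythm. The absolute concentrations will show directly whether the fixed mice came down.

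I also consider what the comparison covers. Both groups have surgery, handling and bleeding, so the difference reflects the fixation session as a whole, including two hours away from the cage. Assuming I'm looking at samples taken as sessions end, a lower value could mean a smaller peak or a faster recovery. Either is an attenuated hormonal response, so this limits the wording without overturning the result.

With reasonably steady controls, I would conclude that head fixation raises corticosterone markedly and that the response partly habituates over 25 days. The ratio halves, and the excess over controls falls by about two thirds, but fixed mice still finish at twice the control level. I wouldn't call them stress-free or assume that longer training would close the gap, and I see no reason to attribute the pattern to housing.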